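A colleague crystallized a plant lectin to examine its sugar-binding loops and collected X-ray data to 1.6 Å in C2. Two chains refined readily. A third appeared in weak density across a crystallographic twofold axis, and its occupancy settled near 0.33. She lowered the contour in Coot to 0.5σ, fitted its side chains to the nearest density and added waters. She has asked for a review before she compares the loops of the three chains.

The third chain should be rebuilt before that comparison. Its density is superimposed on that of its symmetry mate, and a lower contour shows more of both, so side chains and waters may have gone to the wrong molecule. A temporary ordered supercell separates the two.

1. Rule out twinning, a wrong space group and overlooked superlattice spots, which need other remedies.
2. Find an axis along which three successive sites can hold one orientation, the other and a vacancy without clashes. Suppose it is a. Keep C2, confirming that its operators still generate the ordered lattice.
3. Copy both ordered chains by one and two original a translations. Place the third chain once, clear of its mates. Set every occupancy to 1.
4. Use REINDEX to convert the merged data to (3h, k, l), giving a′ = 3a and one-third completeness.
5. Extend the free-R flags to all supercell reflections, including unmeasured ones, keeping the existing assignments. This is the decisive step, because REFMAC5 then fills the missing 2mFo−DFc terms with calculated values. Without those terms, the map stays overlapped. A contour of 1.5σ now corresponds roughly to her 0.5σ.
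6. Correct the third chain and one copy of each ordered chain in Coot, and add solvent. Every round, regenerate the translated copies, refine with NCS restraints, and validate geometry and rotamers.
7. Return to the measured cell, delete the duplicates, and set the third chain and its solvent to 0.33. Run REFMAC5 once against the original data, then check R-free and difference density. Deposit this model, describing the disorder and supplying the supercell model and map coefficients as support.

Two-thirds of the map terms come from the model, so built features look too good and unbuilt ones look faint. Difference peaks repeat with the original cell and must be assigned by chemistry and contacts. Experience with this approach is thin, so the final checks matter.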